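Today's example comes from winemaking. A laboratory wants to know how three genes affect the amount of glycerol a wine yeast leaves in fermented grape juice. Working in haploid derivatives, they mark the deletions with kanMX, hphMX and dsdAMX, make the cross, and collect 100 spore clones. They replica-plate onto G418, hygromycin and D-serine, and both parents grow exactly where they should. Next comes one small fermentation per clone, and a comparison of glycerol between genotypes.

Would you give those three plates equal credit? You shouldn't. Growth on D-serine depends on the nitrogen source and on uptake, and it can misreport genotype much more often than antibiotic resistance does. A noncarrier might grow a little, or a carrier might grow poorly. We have limited evidence on how often or in which direction, so you must check positives and negatives in your own material.

You may object that the parents behaved. But they are two backgrounds, and the progeny have new combinations. A second replica will repeat any systematic mistake. And among 100 clones, anything from about 40 to 60 carriers passes as Mendelian.

Meanwhile, each miscalled clone pulls the two group means together. For balanced alleles and a random, symmetric error rate e, you observe about 1 − 2e times the true difference. If e were 0.15, you would lose nearly a third of your glycerol effect.

The remedy is to read the dsdAMX locus from DNA in every clone, using the stock that goes into the juice. Set up colony PCR with three primers: one beside the locus, one within the cassette, and one within the native gene, spaced so the alleles give different lengths. Include each parent and a tube without template. If you see no band, repeat. If you see both, restreak and check ploidy.

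For the two antibiotic loci, keep the plate scores and test about 30 clones across the genotype classes. Any confirmed mistake means typing that locus throughout. Should you have expression or sequence data, also confirm that deleted genes show only background.

Now lay the plate and PCR calls side by side. Ask whether conflicts favor one direction, plate or background, and retest them from single colonies. Write your final call in a third column, leaving it blank where doubt remains. Check segregation again, and use that column to compare glycerol.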